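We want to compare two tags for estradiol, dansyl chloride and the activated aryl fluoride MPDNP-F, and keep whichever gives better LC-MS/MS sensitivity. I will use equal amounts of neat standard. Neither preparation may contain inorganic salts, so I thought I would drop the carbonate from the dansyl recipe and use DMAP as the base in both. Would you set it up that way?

I would give each tag its own base, because sharing DMAP would handicap dansyl chloride. DMAP suits MPDNP-F, giving almost complete conversion and slightly more signal than quinuclidine. Used alone for sulfonylation, it leaves you about a third below the carbonate signal with dansyl chloride, and the penalty exceeds half with pyridine-3-sulfonyl chloride. You could end up blaming the tag for a poor choice of conditions.

Quinuclidine in acetonitrile brings the dansyl response to about the buffer's level with no inorganic salt. Combine the dried standard with 20 µL of dansyl chloride at 2 mg/mL and 20 µL of quinuclidine at 1 mg/mL, each made up in acetonitrile. Hold it at 60 °C for 15 minutes, remove the solvent, reconstitute in 40 µL of mobile phase, and inject 10 µL.

Put the same amount of estradiol on the column for both tags, and judge absolute areas and signal-to-noise, since internal standard ratios conceal sensitivity differences. Run dansyl chloride with quinuclidine against MPDNP-F with DMAP.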